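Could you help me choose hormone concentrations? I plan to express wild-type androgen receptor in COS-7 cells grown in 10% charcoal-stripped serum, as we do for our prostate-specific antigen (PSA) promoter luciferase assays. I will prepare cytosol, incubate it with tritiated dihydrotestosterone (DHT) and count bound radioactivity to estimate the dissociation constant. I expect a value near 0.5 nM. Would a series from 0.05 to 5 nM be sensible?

Yes, that range is sensible. Affinity becomes a poor guide when the readout is transcription from the PSA reporter, which in intact COS-7 cells is nearly silent at 1 nM DHT and strong at 10 nM. Labs differ on that result, so people measuring luciferase should check their own dose response. You are counting bound hormone in a cell-free extract, where no promoter stands between binding and signal.

Prepare about eight concentrations, evenly spaced on a logarithmic scale from 0.05 to 5 nM. With a dissociation constant of 0.5 nM, these cover roughly 10% to 90% occupancy. At each concentration, include matching tubes with a large excess of unlabelled DHT to measure nonspecific binding. Keep the receptor dilute enough that it binds less than about a tenth of the added hormone.

Incubate in the cold to equilibrium, separate bound from free hormone, and subtract nonspecific counts. Fit B = Bmax × L/(Kd + L), where B is specific binding, Bmax its maximum, L free DHT and Kd the dissociation constant. Go ahead with your series.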